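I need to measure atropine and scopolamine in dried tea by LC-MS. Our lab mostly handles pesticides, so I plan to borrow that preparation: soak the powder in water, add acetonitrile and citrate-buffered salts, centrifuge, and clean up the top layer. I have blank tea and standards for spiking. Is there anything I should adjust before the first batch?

Your analytes are bases, and at the citrate buffer's pH of about 5 to 5.5, both are over 99% protonated. Soaking can markedly shrink their peaks, probably because the charged molecules remain in the water layer you throw away. Start by shaking the dry powder with acetonitrile alone for about 30 minutes, then add the salts. Support for this is limited to spiked tea, so prepare soaked and dry portions with identical spikes and acetonitrile volumes. Compare their raw peak areas, and keep the soak only if those justify it.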